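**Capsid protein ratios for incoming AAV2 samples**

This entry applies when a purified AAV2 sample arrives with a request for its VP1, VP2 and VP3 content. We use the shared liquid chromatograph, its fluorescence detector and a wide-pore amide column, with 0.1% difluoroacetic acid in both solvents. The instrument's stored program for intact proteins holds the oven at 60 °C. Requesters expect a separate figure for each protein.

1. Set the oven to 25 °C and extend acquisition, because cooling improves VP1/VP2 separation and delays elution.
2. Inspect the valley between VP1 and VP2. Three peaks and consistent replicates are insufficient, since overlap at 60 °C can still cut their ratio roughly in half and invert their ranking.
3. On each new column, compare resolution, recovery and carryover at 25, 45 and 60 °C, because this setting has had little validation.
4. Report their sum if they remain merged without independent confirmation, because the split is then unreliable.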